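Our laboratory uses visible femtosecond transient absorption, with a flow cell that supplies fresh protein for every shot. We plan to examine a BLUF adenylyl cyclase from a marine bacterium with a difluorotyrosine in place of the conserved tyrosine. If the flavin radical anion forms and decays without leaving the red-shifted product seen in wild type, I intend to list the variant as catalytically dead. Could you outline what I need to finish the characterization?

Test whether it turns over ATP under continuous blue light and in darkness before you list it. Any pulsed measurement can miss a rare, long-lived state that builds up under steady light, and your flow cell prevents such buildup. In vitro, OaPAC with 2,3-difluorotyrosine at position 6 looks stalled by infrared yet has near-wild-type catalytic efficiency. The cause is not established, and for your protein this is a possibility to check at little cost.

1. Set up the variant, wild type and a no-enzyme blank at saturating ATP, each in darkness and sustained blue light. Use 1 μM enzyme and couple pyrophosphate release to NADH oxidation, with the coupling enzymes in excess.

2. Follow absorbance at 340 nm, keeping probe exposure low in the dark samples. Divide the blank-corrected rate of decrease by the path length and by 6,220 M⁻¹ cm⁻¹, then by the number of NADH molecules your coupling system oxidizes per pyrophosphate.

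3. If there is activity, run an ATP series and fit v = Vmax[ATP]/(KM + [ATP]), with kcat = Vmax/[E]. Report both kcat and KM. Turnover can roughly halve while a lower KM keeps their ratio looking normal.

4. Report the absolute dark rates, since fold activation alone does not show how much residual activity there is.

5. Record flavin absorption in a stationary sample, first dark and then illuminated, starting at about 500 μW of 455 nm light for 20 s. Treat even a small red shift as a clue that it may work. Support for this clue is limited, and the link may not hold in your protein, so let the rates decide. Weak difference FTIR from a collaborator would not confirm inactivity either.

List the variant as photoactive if light raises its activity, or as constitutively active if it works equally well in both conditions. Only if it stays with the blank while wild type responds should you list it as inactive, stating the detection limit and conditions.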